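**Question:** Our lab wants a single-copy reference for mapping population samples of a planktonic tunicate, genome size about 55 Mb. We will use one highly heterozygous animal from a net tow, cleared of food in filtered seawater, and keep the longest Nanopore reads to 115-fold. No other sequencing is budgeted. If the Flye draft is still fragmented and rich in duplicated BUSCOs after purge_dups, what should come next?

**Best answer:** Many would blame DNA from the gut contents, but clearing the animal limits that, and it would be a poor explanation for widespread duplication of animal genes.

Look instead at the two variants of each region being fed to one builder. Wherever alternatives diverge, it faces a fork, reports both branches and ends the pieces there. Removing a branch from the finished output doesn't make it reconsider.

Your alternatives are the animal's alleles. Leftover copies would divide your population reads between them, hiding variants, while breaks would cut short any analysis of linkage. Purging again addresses only the copies.

Go back to the reads. Align them to the whole assembly, haplotigs and all, using LAST followed by last-split. Throw away those assigned to the haplotigs that purge_dups flagged, retain the rest, including unaligned ones, and start Flye afresh. Inspect the coverage histogram and reset the cutoffs before flagging again, because correctly retained regions can now sit at half depth.

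Keep cycling until nothing is flagged, and tabulate N50, BUSCO duplication and completeness for every round. This hasn't been benchmarked against purging plus long-read scaffolding, so use your once-purged draft as the baseline. Reject rounds with appreciable gene loss, then select and polish the best tradeoff between long contigs and low duplication, without assuming that the latest is best.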